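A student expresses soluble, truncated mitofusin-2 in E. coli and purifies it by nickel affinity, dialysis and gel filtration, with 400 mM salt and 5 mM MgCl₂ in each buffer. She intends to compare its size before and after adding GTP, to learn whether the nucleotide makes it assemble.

1. What would a quick comparison get wrong?

It would suggest that GTP does little. Her protein retains host nucleotide and is mostly dimeric already, which hides induced assembly.

2. How should she prepare it instead?

She should omit magnesium while using 1 M NaCl for lysis and Ni-NTA, then 800 mM for dialysis. She should introduce 5 mM MgCl₂ and 150 mM KCl only at gel filtration.

3. Would a monomer peak prove that the site is empty?

No, because monomers can hold GDP. She should also test denatured protein for nucleotide by HPLC.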